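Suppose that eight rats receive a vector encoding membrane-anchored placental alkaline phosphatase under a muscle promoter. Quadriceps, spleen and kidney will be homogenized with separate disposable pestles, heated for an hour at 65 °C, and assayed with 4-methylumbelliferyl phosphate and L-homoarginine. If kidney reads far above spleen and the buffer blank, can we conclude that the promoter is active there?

Carryover from muscle is the obvious worry, but separate pestles dispose of it. Less obvious is that an unwanted activity has been suppressed and then counted as zero. Such activities often persist, and whatever persists is credited to the process under study. Electrophysiologists meet this in a chloride channel mutated to hold its slow gate open. The gate still shuts, and its brief closures are mistaken for those of the fast gate they want to measure.

Here, any native phosphatase that withstands heat and inhibitor will be mistaken for reporter, making the promoter appear leaky. Mouse kidney is known to be capable of high activity after exactly these treatments. For rat kidney that is grounds for suspicion, and neither spleen nor buffer can settle it.

Renal expression would therefore be unresolved. Process kidneys from several vehicle-treated rats alongside the others, convert slopes to enzyme amounts with placental phosphatase standards, and normalize to protein. Calculate the treated mean minus the vehicle mean, with a confidence interval. Stain reserved tissue from both groups beside a known positive, and claim expression only if an excess is backed by staining or reporter mRNA.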